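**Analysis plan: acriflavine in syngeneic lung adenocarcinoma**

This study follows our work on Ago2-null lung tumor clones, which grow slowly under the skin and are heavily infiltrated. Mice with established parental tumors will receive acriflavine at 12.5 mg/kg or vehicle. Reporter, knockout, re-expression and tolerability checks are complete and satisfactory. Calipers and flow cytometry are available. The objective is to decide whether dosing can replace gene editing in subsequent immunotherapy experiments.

**Rationale.** Matching growth curves and the completed checks cannot establish a shared mechanism, because acriflavine also reaches host leukocytes and inhibits topoisomerases. We anticipate roughly halved infiltration and continued efficacy without adaptive immunity, both contrary to deletion. Support is limited and mixed across laboratories, so both predictions will be tested.

**Immune dependence.** Drug versus vehicle and null versus parental tumors will be compared in immunocompetent and Rag2-deficient hosts. We will report R, the intervention's mean volume divided by its control's, and test each intervention-by-host interaction on log volumes. A shift toward R = 1 in deficient hosts will indicate a requirement for adaptive immunity. Persistently low R will leave innate contributions open.

**Infiltration.** CD45+ cells and subsets per milligram will be quantified on treatment day five, limiting size confounding, and subsequently. A reduction will trigger analysis of blood, spleen and treated null tumors.

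**Decision rule.** Replacement requires agreement in immune dependence and in the sign of the infiltration change. Failing either, mechanistic conclusions will rely on deletion, and another compound will be assessed before checkpoint combinations.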